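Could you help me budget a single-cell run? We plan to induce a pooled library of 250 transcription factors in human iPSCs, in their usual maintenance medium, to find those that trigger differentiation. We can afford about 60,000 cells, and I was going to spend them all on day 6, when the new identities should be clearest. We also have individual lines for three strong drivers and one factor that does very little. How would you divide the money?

Fund a small pilot first. In mouse embryonic stem cells in serum and LIF, many potent factors act within a day, and some then fade from the pool, so late sampling finds fewer hits. Your iPSCs might behave differently.

Grow your four lines with and without inducer in your medium. At 24 and 72 hours, count live cells and measure a few pluripotency and lineage markers. If markers move by 24 hours and the strong lines lag by 72, spend most of the budget on day 1, reserving some for slower responders. Otherwise, book your later harvest.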